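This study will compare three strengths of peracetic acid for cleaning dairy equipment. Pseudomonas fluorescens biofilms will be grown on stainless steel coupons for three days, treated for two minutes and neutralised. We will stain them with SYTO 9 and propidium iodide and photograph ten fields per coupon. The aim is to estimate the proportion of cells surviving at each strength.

Before fixing a scoring rule, we will establish whether green cells are filled or hollow. In ethanol-treated Staphylococcus aureus biofilms, these dyes can show green rings that are probably damaged cells yet pass for live ones in widefield images. Laboratories differ in what they find, and our organism and disinfectant are different, so this is a reason to check our own coupons.

Untreated, acid-treated and ethanol-killed biofilms will be imaged by structured illumination microscopy, with channels viewed separately. Matched coupons will be plated. We will record green interiors without red (I), red interiors regardless of rim (R), and hollow rings (H).

If rings are absent, ordinary scoring will stand. Frequent rings on healthy coupons will prompt a SYTO 9 titration before scoring. If rings become commoner as colony counts drop, we will presume them damaged and try I/(I+R+H) as the intact fraction, since counting them as live would multiply the estimate by 1+H/I.

The recommended acid strength will rest on colony counts, with the three image categories reported alongside.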